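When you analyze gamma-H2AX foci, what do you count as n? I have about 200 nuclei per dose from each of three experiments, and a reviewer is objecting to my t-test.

Your n is 3, the number of independent experiments. Nuclei in one dish share their treatment and staining, so if you tested the pooled nuclei, the reviewer is right that your p-values are too small. You can probably fix this without new data.

1. Calculate mean foci per nucleus for each dose in each experiment, giving three values per dose.
2. Run an ANOVA with dose as the factor and experiment as a block (repeated measures in Prism), which accounts for day-to-day shifts. Follow with Dunnett's test against untreated cells, or use a paired t-test if there are only two conditions. If the spread grows with dose, square-root transform the means first.
3. Plot individual nuclei faintly, with the three experiment means overlaid and colored by experiment. Report effect sizes with confidence intervals.

If your claim is that foci rise with dose, testing the trend usually has more power than separate comparisons. A negative binomial mixed model, with random effects for experiment and dish, is useful when you need to adjust for something like nuclear size. If a key comparison ends up inconclusive, more experiments will help far more than more nuclei.

After reanalyzing, you could reply: "We now treat the independent experiment as the unit of analysis (n = 3, approximately 200 nuclei per dose per experiment)."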